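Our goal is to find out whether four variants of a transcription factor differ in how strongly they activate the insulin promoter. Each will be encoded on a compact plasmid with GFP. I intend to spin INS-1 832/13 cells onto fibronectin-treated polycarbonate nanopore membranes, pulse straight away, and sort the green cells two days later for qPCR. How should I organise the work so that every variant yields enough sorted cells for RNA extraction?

Your RNA yield depends first on getting plasmid in, so change the membrane surface before scaling anything up. INS-1 cells pulsed just after a spin get very little DNA through fibronectin-treated polycarbonate, much as with bare or PVP-coated material. You could reach the sorter with almost nothing to collect. Alumina-coated membranes deliver dramatically more.

1. Buy PVP-coated track-etched polycarbonate with 200 nm nominal pores and a porosity near 0.6%. Sparser pores reach fewer cells. Going up to 300 nm puts more plasmid into each transfected cell, but fewer are transfected and more die.

2. Have about 12 nm of alumina grown on it by atomic layer deposition at 90 °C. This step matters most, and it replaces the fibronectin.

3. Prepare each construct at 0.2 mg/ml in Milli-Q water.

4. Bring the cells down at 200g for one minute and put the membrane on the DNA solution.

5. Set the electrodes 0.5 mm apart and run two 40-second trains at 40 Hz, using 28 V pulses lasting 200 µs.

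6. Because the constructs and setup are new, pilot one plasmid labelled with YOYO-1. Include the alumina membrane, your fibronectin membrane and an unpulsed control, and measure uptake by flow cytometry immediately after pulsing.

7. In parallel wells, measure GFP expression and absolute cell number at 48 hours. There will be fewer cells than in an untreated culture, so the green percentage alone can give too hopeful a picture.

Stay with flat pores for this job. Alumina nanostraws on an alumina floor give greater immediate delivery but leave fewer cells by sorting day.

Multiply the pilot's cell count per device by its GFP-positive fraction, and allow for sorting losses. Divide the number of cells your extraction needs by that yield, round up, and prepare that many alumina-coated devices for each replicate of each variant.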